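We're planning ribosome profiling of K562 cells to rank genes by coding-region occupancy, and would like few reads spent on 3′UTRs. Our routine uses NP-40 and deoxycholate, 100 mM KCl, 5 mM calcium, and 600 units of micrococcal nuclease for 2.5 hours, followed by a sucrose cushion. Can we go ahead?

Whenever a protocol keeps one salt level throughout, I ask whether it is concentrated enough to hamper the working reagent. In plant sections, for instance, very salty washes can make some antibodies stain faintly, probably by weakening their binding.

The counterpart here is mild digestion at 350 mM KCl, which can preserve 3′UTR footprints. They withstand salt but are readily digested, and the salt probably slows the nuclease. Reports are inconsistent, so a lab using those conditions should check against low salt.

You, however, have 100 mM KCl and a long, heavy digestion, both of which favour a small 3′UTR share. There is no reason to add salt as a wash, since it belongs to the digestion conditions and yours already suit your aim. Keep the buffer, the 600 units and the 2.5 hours, and run it as usual.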